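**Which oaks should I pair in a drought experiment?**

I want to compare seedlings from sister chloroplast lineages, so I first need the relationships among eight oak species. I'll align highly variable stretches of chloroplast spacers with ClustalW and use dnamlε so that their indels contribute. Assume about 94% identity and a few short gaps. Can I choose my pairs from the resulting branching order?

**Best answer**

Adding indels is the usual way to seek more resolution, but it trusts ClustalW's gap placement. In small simulated trees at that identity, alignment mistakes cancel dnamlε's entire gain in branching order, which is what determines your pairs. My own view is that the aligner jams unrelated bases together, and I'd expect similar trouble in real spacers.

Count indels only if they win beyond sampling error on a few hundred oak-like simulated families, stripped of gaps and realigned your way. Failing that, pick your pairs from a tree that treats gaps as missing.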